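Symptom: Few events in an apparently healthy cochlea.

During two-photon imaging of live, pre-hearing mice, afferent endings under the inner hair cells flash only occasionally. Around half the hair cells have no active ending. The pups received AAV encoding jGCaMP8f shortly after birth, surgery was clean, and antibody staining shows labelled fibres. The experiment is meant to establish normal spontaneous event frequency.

Likely cause: The endings express too little indicator. A small, faint structure yields few photons, leaving only its largest transients detectable. Counts can fall roughly tenfold despite the newer sensor. Staining confirms that protein is present, but cannot show that it was bright enough in life.

Check: Graph each ending's event frequency against its baseline fluorescence and noise. Fewer events in fainter endings point towards a detection problem. Do this on your own movies, because expression has not been isolated as the cause.

Remedy: Switch to Snap25-GCaMP6s mice, or cross NeuroD1-Cre to a Cre-dependent GCaMP6f line. Image both sides of the hair cells for five minutes or longer. Count ΔF/F0 peaks that exceed two standard deviations of the trace and last over 200 ms at half height. After combining each cell's endings and merging peaks within one second, you should average one to two events a minute.

If virus is unavoidable: Restrict conclusions to large differences between identically injected groups, and label frequencies as lower bounds. Dividing by the number of labelled endings will not bring back undetected events.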